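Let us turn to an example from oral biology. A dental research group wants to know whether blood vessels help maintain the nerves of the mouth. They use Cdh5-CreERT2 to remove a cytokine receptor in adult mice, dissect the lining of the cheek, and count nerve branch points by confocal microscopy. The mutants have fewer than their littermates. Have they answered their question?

They have not, because they have only implicated Cdh5-expressing cells. In skin, those include perineurium, the VE-cadherin-positive sleeve around nerve bundles. This driver recombines it, and receptor loss there can reshape branching.

That evidence comes from young back skin, so you must check adult cheek yourself. Induce a reporter and look for labeled, CD31-negative sleeves enclosing axons. If they normally express the receptor and lose it, you have two suspects. To choose, delete again with a driver that reaches just one. Krt19-CreERT sparsely labels the sleeve in skin, but verify its pattern in cheek first.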